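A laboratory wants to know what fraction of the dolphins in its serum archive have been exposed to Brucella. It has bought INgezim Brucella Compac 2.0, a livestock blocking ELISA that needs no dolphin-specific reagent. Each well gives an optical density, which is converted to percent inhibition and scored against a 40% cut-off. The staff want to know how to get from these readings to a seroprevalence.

Run the sera at a final dilution of 1:20, using 5 µL serum and 95 µL diluent, and keep the 40% cut-off.

This follows from how the signal arises. Color develops where the kit's antibody binds antigen, so percent inhibition is 100 × (1 − sample optical density / negative control optical density). Anything that hinders binding raises this number, whether it is Brucella antibody or, as is probable in concentrated dolphin serum, nonspecific or cross-reactive material.

Dilution weakens both contributions, so a useful setting puts the background below 40% while leaving true responses above it. At the livestock dilutions, expect roughly a quarter of unexposed dolphins to read positive at 1:5, and several percent at 1:10. By 1:40, infected animals begin to be missed.

The evidence for 1:20 is thin, especially for weak responses, so report it as provisional. To check it, run culture-confirmed sera and dozens of known-negative dolphin sera in duplicate at all four dilutions. Among those giving no false positives, choose the one detecting the most confirmed cases, and report confidence intervals.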